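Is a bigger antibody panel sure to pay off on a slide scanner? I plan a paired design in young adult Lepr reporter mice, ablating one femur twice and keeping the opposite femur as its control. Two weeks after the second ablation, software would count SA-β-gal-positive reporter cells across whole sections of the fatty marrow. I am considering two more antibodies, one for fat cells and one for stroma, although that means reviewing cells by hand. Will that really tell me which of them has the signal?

Yes. Co-staining and scoring the two cell types separately shows which carries the signal.

Without it, your software will combine cells that merely share an ancestry. Repeated injury turns some stromal cells into adipocytes, and these keep the Lepr reporter. In femurs like yours, SA-β-gal signal can lie mainly in the adipocytes, with little in stroma. Scanning more cells and pairing the legs can make the pooled number more precise, but neither identifies its source.

Cut 7 µm cryosections from both femurs. Apply SPiDER-βGal at 1:2000 in citrate–phosphate buffer for 1 hour at 37 °C, and stain the same sections for perilipin and LepR, each at 1:200. Include a nuclear stain, and choose fluorophores that your scanner can distinguish from the reporter.

Next, review the reporter cells by hand. Put perilipin-positive cells in the adipocyte tally and perilipin-negative, LepR-positive cells in the stromal tally. Keep osteoblasts out of both, since they inherit the label too. An adipocyte's nucleus sits at the edge of its droplet and can seem to belong to a neighbor. Z-stacks are the first thing to try there, though they may not settle every cell.

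Then divide positive cells by total cells within each tally, and compare each injured femur with its partner. Check whether the excess among reporter cells survives the removal of adipocytes.

Locating the stain does not establish functional senescence, and stroma can lose regenerative capacity while carrying little signal. If function matters, one workable test is a colony assay, seeded at fewer than 10^5 nucleated marrow cells per cm² and cultured for 21–28 days.

Add the two antibodies. Call the increase adipocyte-associated if it vanishes without fat cells, and report each type if both contribute. Reserve "stromal senescence" for an increase in the stromal tally that is backed by an arrest or DNA damage marker.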